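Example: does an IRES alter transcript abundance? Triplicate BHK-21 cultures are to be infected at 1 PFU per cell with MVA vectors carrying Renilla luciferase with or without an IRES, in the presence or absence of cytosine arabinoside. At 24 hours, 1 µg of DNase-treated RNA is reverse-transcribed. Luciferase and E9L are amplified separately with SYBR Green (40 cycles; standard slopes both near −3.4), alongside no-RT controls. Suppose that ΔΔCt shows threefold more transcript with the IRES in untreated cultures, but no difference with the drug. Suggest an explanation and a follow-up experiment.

The result suggests that the IRES raises relative transcript abundance through something that happens after viral DNA replication begins. A good candidate is protection from the accelerated mRNA decay of late infection. Test this by measuring the half-lives of the two transcripts, with and without the drug.

Cytosine arabinoside blocks DNA replication and therefore intermediate and late gene expression, while early transcription continues. Untreated cells make the late decapping enzyme D10, adding to the activity of the early enzyme D9. Decapped messages are degraded by the host exonuclease Xrn1. A structured IRES, or the proteins and ribosomes it recruits, could slow that degradation. With the drug present, D10 is largely absent and the advantage would shrink. Greater post-replicative transcription of the IRES construct is the main alternative.

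Could the reference gene produce this pattern? E9L is an early gene, so its RNA level will itself respond to the drug. However, each vector is compared with the other under the same treatment, so a shared change cancels. A false threefold effect would require E9L to differ between the vectors by about 1.6 cycles relative to luciferase for reasons unrelated to the IRES. That is unlikely with matched backbones and doses, particularly as both transcripts come from the same genomes. The matching slopes support using ΔΔCt, and clean no-RT controls would exclude a contribution from replicated viral DNA.

For the follow-up, pulse-label infected cultures with 4-thiouridine, chase with excess uridine, and quantify labelled luciferase RNA over several hours against a spike-in standard. Similar initial labelling followed by slower loss of the IRES transcript, only in untreated cultures, would support stabilisation. Roughly threefold greater labelling during a short pulse, with equal decay rates, would instead point to increased synthesis.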